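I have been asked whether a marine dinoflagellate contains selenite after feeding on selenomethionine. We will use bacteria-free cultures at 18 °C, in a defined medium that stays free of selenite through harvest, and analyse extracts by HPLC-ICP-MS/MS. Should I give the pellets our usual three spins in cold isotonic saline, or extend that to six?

The obvious objection is that bacteria might do the converting, but these cultures have none. What gives me pause is that I will be assigning a location from an extract of entire cells. Whatever they pick up on their surfaces gets reported with their contents. In selenite-grown phytoplankton this matters, because saline leaves some of the medium's selenite attached, and it is then read as intracellular.

For that to happen, though, the water has to supply selenite. Ours has none, right up to harvest, so the cells cannot adsorb it from the medium, and trapped droplets cannot bring it into the extract. Three extra spins would only add handling time and chances to lose cells.

I will keep the usual three washes in plain cold saline, draw off each supernatant carefully, and freeze the pellets straight away in liquid nitrogen.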